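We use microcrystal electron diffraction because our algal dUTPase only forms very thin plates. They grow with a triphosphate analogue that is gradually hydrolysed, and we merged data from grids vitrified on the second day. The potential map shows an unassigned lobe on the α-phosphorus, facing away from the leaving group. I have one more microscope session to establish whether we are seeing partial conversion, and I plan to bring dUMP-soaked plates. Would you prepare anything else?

Bring plates from the same analogue crystallization, left without new analogue until fully reacted, and make them your product reference. Vitrify several ages, merge each separately, and use one whose omit map retains only the α-phosphate. A phosphate generated there can preserve its freshly inverted orientation despite lacking ordered metal or leaving group. Soaked dUMP may swing into a resting orientation, so a mixture using it would miss your lobe. This is extrapolated from X-ray work on one enzyme, so measure the soaked plates too and check which places oxygen in the lobe.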